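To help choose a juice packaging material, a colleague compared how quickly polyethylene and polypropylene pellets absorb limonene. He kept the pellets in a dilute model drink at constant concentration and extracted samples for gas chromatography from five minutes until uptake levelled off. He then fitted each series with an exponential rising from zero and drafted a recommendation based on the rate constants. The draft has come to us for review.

The recommendation should wait for a second analysis. Flavour compounds, like pollutants, can enter plastic rapidly while internal diffusion layers are still forming. His equation folds that phase into the rate constant k, which can end up anywhere from slightly to about ten times too high without spoiling the plot. Each resin has its own bias, so he could choose the wrong one.

After confirming that equilibrium uptake is proportional to concentration, he should drop (0,0) and fit q = qe − (qe − q0)exp(−kt). Here q is loading, qe is its final value, and q0 is freely fitted early uptake. Dropping the origin matters because it would pull q0 back toward zero.

Those estimates can seed the fuller model, dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrated from zero loading with every parameter positive. He should try several relaxation times τ, setting the initial rate r0 near q0/τ, and favour this model if it reliably corrects early misfit. If neither refit is clearly better, the draft should give both constants for each resin.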